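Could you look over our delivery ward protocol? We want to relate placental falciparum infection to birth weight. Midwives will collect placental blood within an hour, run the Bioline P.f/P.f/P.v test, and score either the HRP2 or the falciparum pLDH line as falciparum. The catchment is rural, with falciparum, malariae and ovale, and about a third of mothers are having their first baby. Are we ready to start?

Your rule lets one antibody define the exposed group, amid organisms that its usual validation leaves out. Markers are often shared beyond their advertised owners, and then one population's behavior gets attributed to another. An antibody used to remove helper T cells from mice, for example, can itself slow a myeloma, probably because the tumor bears the same target, and so the T cells are misjudged.

Your possible bystanders are malariae and ovale. Counting them would exaggerate falciparum prevalence and blend their effects on birth weight with its own. In ordinary patient blood, most infections with either seem to light this kit's falciparum pLDH line and no other test line. Laboratories disagree on this, and for placental blood I can only suspect it.

Please change the scoring before you start. Have midwives record every line and dry a spot of the same blood. Enter that line alone as "malaria positive, species unresolved", and keep it out of the falciparum group even in interim analyses. Treat promptly under national pregnancy guidelines, covering possible falciparum. Then run PCR for all four species, compare it with the line patterns, and move only confirmed cases into your falciparum group.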